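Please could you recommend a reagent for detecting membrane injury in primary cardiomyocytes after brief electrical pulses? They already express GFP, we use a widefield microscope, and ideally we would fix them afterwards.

I would use lysine-fixable Texas Red dextran, 3 kDa, present during the pulses. It enters through membrane breaches, stays trapped after resealing, survives aldehyde fixation and separates well from GFP. Make sure you order the fixable version, because ordinary dextran washes out.

For a first attempt:

- Add it at about 1 mg/ml in your usual pulsing buffer just before stimulation.
- Leave it on for 5 to 10 minutes afterwards, then wash gently three or four times in warm buffer.
- Fix in 4% methanol-free formaldehyde for 15 minutes. Avoid methanol, which can quench GFP, and glutaraldehyde, which adds autofluorescence.
- Image before any detergent permeabilization, which can cost you some signal.

Include unpulsed cells with the same dextran exposure to set your threshold, and scratch one coverslip in dextran for a positive control. Score diffuse cytoplasmic fluorescence, since puncta usually reflect endocytosis. In adult myocytes, dye lingering in T-tubules can look like uptake on a widefield microscope, so wash thoroughly. Dextran this small also enters the nucleus, which is a useful sign of true entry.

The alternatives suit slightly different questions:

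- Fixable 10 kDa Alexa Fluor 647 dextran is better if autofluorescence is troublesome and you have a Cy5 filter set, although it needs larger pores.
- Propidium iodide, at about 5 to 20 µg/ml during pulsing, detects smaller pores and is my fallback if dextran gives little signal. Image it live, as it redistributes after fixation. Nanosecond pulses can make pores that admit little of either probe.
- A fixable far-red amine-reactive viability dye identifies cells that never reseal. Apply it in protein-free buffer after 20 to 30 minutes of recovery, before fixing. Combined with Texas Red dextran, it separates repaired cells from dead ones.

Photograph a few fields before pulsing and again after washing, because badly injured myocytes hypercontract and detach, making the damage look milder than it was.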